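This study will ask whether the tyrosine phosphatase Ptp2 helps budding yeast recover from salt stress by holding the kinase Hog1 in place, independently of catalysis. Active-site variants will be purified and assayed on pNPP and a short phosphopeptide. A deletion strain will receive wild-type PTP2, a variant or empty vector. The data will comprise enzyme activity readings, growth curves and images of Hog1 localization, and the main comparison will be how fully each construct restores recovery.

A variant will count as catalytically dead only if it leaves Hog1 protein phosphorylated under conditions where wild type removes the phosphate. The small substrates cannot establish this. The bacterial phosphatase mutant Php1 H64A is inactive on them but still dephosphorylates its partner kinase in vitro, and similar behavior in Ptp2 could make catalytic rescue look like anchoring.

1. We will prepare several active-site variants, wild-type Ptp2 and tyrosine-phosphorylated Hog1. Any variant that turns over a small substrate is active and will be dropped.

2. We will establish the reaction with wild type, starting from 5 µg of enzyme and 5 µg of Hog1 in 50 µl for two hours. The Php1 conditions are 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 5 mM DTT and 1 mM MnCl2 at 37°C. Because Ptp2 is a cysteine-based enzyme, we will omit the metal and adjust pH and temperature until wild type clearly dephosphorylates Hog1.

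3. Each remaining variant will be incubated under those conditions, with wild-type and no-enzyme reactions in every run.

4. Immunoblots will measure phosphotyrosine in the Hog1 band and total Hog1. The fraction remaining will be calculated as (phosphotyrosine / total Hog1 with enzyme) divided by (phosphotyrosine / total Hog1 without enzyme).

5. Variants that remove phosphate will be excluded, and those whose fraction stays near one will qualify. We will not infer rates from this endpoint, since that requires a time course with diluted enzyme.

6. A qualifying variant will enter the deletion strain alongside wild type and empty vector, and we will confirm that it is present and folded in cells.

If both the variant and wild type restore recovery, we will report support for a noncatalytic role. If only wild type does, we will report that recovery probably requires catalysis.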